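Once an output has hit its ceiling, it stops telling you about the activity underneath.

Take a bacterial test in which colonies change colour when two proteins associate. Mutations that weaken the association can leave the colour normal if the proteins are anchored in a membrane. One possible reason is that anchoring crowds them together, so even poor binding saturates the reporter.

Or take an electrode whose coating captures a chemical, thereby obstructing a dissolved probe. Choose a probe that the coating scarcely hinders, probably because of its charge and its reach in transferring electrons, and the current stays high despite capture. Both tests appear too easy to pass.

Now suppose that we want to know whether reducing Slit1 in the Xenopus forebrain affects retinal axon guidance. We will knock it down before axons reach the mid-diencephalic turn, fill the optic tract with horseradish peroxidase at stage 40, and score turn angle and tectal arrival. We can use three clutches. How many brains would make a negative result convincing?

Before calculating, ask how much success those scores require. If a remnant earns full marks, replication only makes the misleading answer more precise. Our successful axons resemble the residual binding that colours a colony: they turn correctly and arrive, whatever happens to their neighbours. We could call Slit1 dispensable while many axons sit stalled at the turn.

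So build your sample size around a measure of partial stalling. On blinded lateral images, divide the tract's greatest width beyond the turn by its width at the turn. Sibling controls should be near 1. Roughly 20 to 30 well-filled brains per group, across three experiments, is a reasonable start for detecting a halving. For subtler effects, calculate numbers from the ratio's variability in a pilot.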